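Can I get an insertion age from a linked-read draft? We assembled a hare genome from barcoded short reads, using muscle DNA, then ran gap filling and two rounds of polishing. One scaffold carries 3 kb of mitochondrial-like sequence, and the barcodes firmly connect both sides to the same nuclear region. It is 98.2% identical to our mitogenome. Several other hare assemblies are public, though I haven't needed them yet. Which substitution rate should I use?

Hold off on choosing a rate. Your barcodes establish where the insertion sits, but its internal bases may have come from the plentiful mitochondrial reads in muscle. Assembly or polishing can apparently turn a 90% match into a 98% match, shrinking the calculated age about fivefold. That explanation hasn't been demonstrated directly, and your value may well be real.

Those public assemblies are your test. Find the same locus by its flanks, extract each insert, and align them all to one mitogenome joined to a second copy of itself. Then compare the percentages, which should be nearly equal. If yours is several points higher, or nobody else has the insert, sequence amplicons anchored in the nuclear flanks. Polishing again with the same reads would prove nothing.

For a corroborated recent insert, reconstruct the ancestral hare mitogenome and use (1 − f) × T. Here T is the ancestor's age, and f is the fraction of ancestral-to-modern differences at which your insert has the modern base. Use alignments over 150 bp, omit the control region, and report a range checked against which species carry it.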